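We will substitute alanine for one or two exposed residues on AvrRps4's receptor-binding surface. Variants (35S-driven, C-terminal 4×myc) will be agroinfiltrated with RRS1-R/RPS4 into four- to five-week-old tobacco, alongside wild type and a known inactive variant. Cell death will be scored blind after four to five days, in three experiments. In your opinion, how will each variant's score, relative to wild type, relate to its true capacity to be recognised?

A leaf patch that stays green looks the same whether the effector escaped recognition or simply failed to accumulate, so the first question is whether these substitutions could destabilise AvrRps4. To mislead, a variant would have to lose enough protein to fall below the level needed to trigger the receptor. That is unlikely for most of this set. Exposed side chains usually contribute little to folding, alanine is well tolerated in helices such as those of the recognised C-terminal domain, and only one or two residues change at a time. Expression from 35S also leaves room for a modest drop in abundance. The myc tag is shared with wild type and allows accumulation to be confirmed by a routine blot of tissue taken at about two days, before it collapses.

I therefore expect the scores to track recognition well as a ranking. Variants that lose an essential contact should resemble the inactive control, those with substantially weakened recognition should give patchy or reduced death, and those altered at dispensable positions should resemble wild type. Double substitutions may reveal contributions that either single change leaves hidden. As with any visual death scale, a full score means that recognition is sufficient for a full response, and half the score does not imply half the affinity.

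With both reference controls, blind scoring and three experiments, the design is suitable for identifying the residues that matter for recognition by RRS1-R/RPS4.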